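Gel-shift labeling is supposed to show which proteins carry extra sulfur, by hanging a heavy tag on it. I read that covalently paired subunits can emerge from the procedure as tagged singles, probably because a delicate sulfur bridge breaks. The gel then misrepresents the starting material.

Aryl azides, meant to wait for a click reaction, hold another surprise. At millimolar concentration, an azidocoumarin dye can bond directly to a highly reactive cysteine. The chemistries differ, but in each I see a reagent acting where nobody asked it to.

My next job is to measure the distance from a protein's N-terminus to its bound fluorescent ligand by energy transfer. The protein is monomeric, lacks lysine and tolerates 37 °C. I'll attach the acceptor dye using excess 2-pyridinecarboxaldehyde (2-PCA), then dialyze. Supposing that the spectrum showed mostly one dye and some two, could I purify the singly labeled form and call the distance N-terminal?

My aldehyde would be the overreaching reagent, and the second dye would be evidence of another site. Some singly labeled molecules could carry dye only there, so I would blend different distances and assign the result to the terminus.

So I couldn't. A 2-PCA can attach persistently to something that is neither terminus nor lysine, and that adduct might outlast the intended one. Unlike the azide's target, the site is unknown, so I have nothing obvious to block. Since placement and lifetime depend on the pairing, I'll first screen two dye-bearing 2-PCAs and a triazolecarbaldehyde, taking masses before and after 24 hours of cold dialysis. I'll map the best candidate by digestion and tandem mass spectrometry, and check that its label lasts through my measurement period.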